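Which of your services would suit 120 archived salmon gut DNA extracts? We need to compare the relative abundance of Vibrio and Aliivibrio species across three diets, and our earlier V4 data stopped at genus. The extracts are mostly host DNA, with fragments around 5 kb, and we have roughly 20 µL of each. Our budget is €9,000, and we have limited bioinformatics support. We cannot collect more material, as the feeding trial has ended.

The best fit is amplicon sequencing of a protein-coding marker such as hsp60 (groEL), with primers targeting Vibrionaceae and bioinformatic analysis included. It resolves most species that V4 cannot, and targeted PCR copes well with host DNA. Your 5 kb fragments are ample for an amplicon of around 500 to 600 bp. At €75 per sample, your budget should cover a pilot, the main run and analysis, subject to a formal quote.

The main uncertainty is primer coverage, because primers designed for Vibrio may underamplify Aliivibrio. We would check them against reference genomes of both, then pilot 8 to 12 extracts spanning the diets, alongside a blank and a mock community containing both genera. Your V4 results provide a useful check on the balance between the two.

To protect your material, we would use about 2 µL of each extract for Vibrionaceae qPCR and 6 µL for duplicate PCRs, leaving roughly half in reserve. The qPCR flags samples with too few target copies for reliable proportions. We would then randomise diets across plates and aim for 30,000 to 50,000 reads per sample. The quote should include a species table, figures and diet comparisons that account for tank, with any inseparable species reported as groups.

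If the pilot shows poor coverage, we would adjust the primers or try another marker, such as gyrB. Full-length 16S is preferable if you also want the wider community, although it leaves some close Vibrio species unresolved. We would advise against shotgun metagenomics, since most reads would be salmon, and the most effective host depletion methods need intact cells.

To get started, please send your V4 table, DNA concentrations and the diet and tank assignments. If many samples had almost no Vibrio or Aliivibrio reads, we should review those before using any DNA. Keep the extracts frozen in the meantime, and include any original extraction blanks when you ship them on dry ice.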